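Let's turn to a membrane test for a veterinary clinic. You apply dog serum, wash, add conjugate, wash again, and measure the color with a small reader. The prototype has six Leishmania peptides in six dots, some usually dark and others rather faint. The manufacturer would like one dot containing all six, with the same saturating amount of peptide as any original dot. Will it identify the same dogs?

You might picture six colors piling up into one darker dot. Expect instead something paler than each dog's darkest original dot. Why? Our best guess is that an antibody grabs its peptide with one arm, finds the wrong peptide next door, and gets rinsed away. You can have far more antigen than antibody and still have the wrong neighbors. A dark dot can afford some fading, but a faint one may disappear, and you have missed that dog.

So make your first combined dot from equal shares of the strong peptides. Run it beside the individual dots, with the same reagents and sera, especially the faint reactors. Subtract each serum's blank membrane reading, and let negative dogs define a fresh cutoff. Divide the combined signal by the darkest individual signal to see how much survives. Bring in a weaker peptide only when you catch more dogs overall at the same specificity.

Labs have had conflicting experiences even with pairs, so verify your choice on new dogs. And if you really need those faint peptides, leave them in their own dots.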